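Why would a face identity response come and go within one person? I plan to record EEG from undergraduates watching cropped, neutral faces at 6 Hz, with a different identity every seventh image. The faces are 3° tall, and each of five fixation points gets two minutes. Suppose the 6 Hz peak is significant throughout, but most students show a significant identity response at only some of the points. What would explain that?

At 3°, the identity response weakens enough that two minutes often fails to detect it, so most young adults pass at some positions and miss at others. The 6 Hz response almost always survives and gives no warning.

The reason is unsettled. Fine detail may be hard to extract in a glance, or small images may produce less scalp signal despite intact discrimination. Larger faces help either way, with detection roughly leveling off at 6.7°, although some misses remain.

Don't read this pattern as impairment. Use faces 6.7–12° tall, with fixation just below the nasion if you can run only one position.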